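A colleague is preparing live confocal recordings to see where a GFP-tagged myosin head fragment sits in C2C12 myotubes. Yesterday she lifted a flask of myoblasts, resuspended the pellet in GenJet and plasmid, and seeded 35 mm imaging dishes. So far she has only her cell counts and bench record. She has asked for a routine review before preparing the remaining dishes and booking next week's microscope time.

The preparation should change before she books. Although she is imaging the protein instead of purifying it, she still needs myotubes, and suspension transfection with GenJet tends to leave them sparse, stunted and faint. The reason is unsettled, but stress on cells that need close contact to fuse is plausible.

She should seed 300,000 cells directly into each imaging dish and transfect them in place at about 95% confluence. Complexes are made from 2 µg DNA, 8 µL GenJet and 200 µL serum-free DMEM, rested for 15 minutes on the bench. They go dropwise onto cells whose medium has been exchanged for a further 200 µL serum-free DMEM. The dishes spend 20 minutes at 37°C, receive 2 mL warm growth medium, and incubate for another 3.5 hours. She should then rinse with PBS and start daily feeds of differentiation medium containing 2% horse serum and 1 µM insulin.

Day 7 is a sensible booking. Experience with this approach is narrow, so she should first check fusion and attachment on her imaging surface.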